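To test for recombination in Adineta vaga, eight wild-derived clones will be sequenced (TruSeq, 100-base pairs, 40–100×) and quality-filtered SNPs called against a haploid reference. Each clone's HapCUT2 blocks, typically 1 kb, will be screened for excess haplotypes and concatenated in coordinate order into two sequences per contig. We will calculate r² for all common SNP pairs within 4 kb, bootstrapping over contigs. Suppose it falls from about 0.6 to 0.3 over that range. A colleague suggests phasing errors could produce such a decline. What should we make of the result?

HapCUT2 links heterozygous sites when reads or read pairs span them, and it ends a block where those links run out. Within a block, phase is supported by sequence evidence. Between blocks, the labels "haplotype 1" and "haplotype 2" are arbitrary, so concatenating them in coordinate order makes the wrong connection about half the time.

With blocks of roughly 1 kb, SNPs 100 bases apart will usually share a block, whereas those 3–4 kb apart will seldom do so. The proportion of randomly phased pairs thus rises with distance over exactly the range we are measuring. This lowers r² even in a strictly clonal lineage, and because unphased genotypes retain some association, a fall from 0.6 to a floor near 0.3 is quite plausible. Screening for excess haplotypes can catch errors such as PCR template switches within blocks, but it cannot check the joins. Bootstrapping will reproduce the artefact, because all contigs were treated alike.

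Our colleague is therefore right, and this decline would not be evidence of recombination. We will recalculate r² using only pairs that lie within a single block in every clone contributing to the comparison, accepting fewer distant pairs. We will also calculate the squared correlation between unphased genotype dosages, which phasing errors cannot affect. Decay in both analyses would support recombination in the broad sense, including gene conversion, while flat curves would point to our joins as the cause.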